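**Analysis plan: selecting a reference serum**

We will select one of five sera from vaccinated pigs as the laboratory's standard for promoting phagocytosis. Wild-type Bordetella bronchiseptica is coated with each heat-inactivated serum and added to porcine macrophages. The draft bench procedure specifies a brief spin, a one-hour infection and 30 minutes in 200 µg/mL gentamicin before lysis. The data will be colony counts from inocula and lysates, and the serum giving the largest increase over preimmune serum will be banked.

Ratios will be calculated only after extracellular killing is verified, because baseline uptake may be 0.01% of input and survivors would flatten differences between sera. We will provisionally raise gentamicin to 1 mg/mL. Since that value has limited support, full inocula without macrophages will receive 0.25, 0.5, 1 or 2 mg/mL for 30 minutes, then be washed and plated entirely. The lowest consistently sterilizing dose will be used. The spin will be dropped because it accelerates cell damage, exposing engulfed bacteria to the drug. Sera will then be ranked by recovered fraction relative to preimmune serum.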